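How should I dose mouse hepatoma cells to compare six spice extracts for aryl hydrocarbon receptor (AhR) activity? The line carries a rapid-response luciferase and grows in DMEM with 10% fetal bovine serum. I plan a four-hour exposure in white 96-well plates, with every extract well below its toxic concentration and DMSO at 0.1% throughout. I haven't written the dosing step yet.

Best answer: Most people would worry about spices killing the cells, but your doses take care of that. I'd look at the fact that your cells live in a complex mixture that might do the same job as your samples. When that happens, the blank is partly treated, and a real effect looks small. Bacteria given yeast extract, for instance, can make almost as much product without their intended feedstock, acetate, as with it, because the extract supplies raw material too.

Your growth medium could be that second supplier. Dilute the spices into it, and the weaker activators may pass for inactive.

In human HepG2 reporters, DMEM can raise the AhR signal 200–300-fold over phosphate-buffered saline (PBS), even when protected from light, and 10% bovine serum damps this by a different amount each time. For your mouse line that's only a suspicion, so compare vehicle wells in medium, PBS and pure adult human serum on several days, with and without 10 µM of the antagonist CH-223191. You want a low, steady signal that it hardly changes.

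Plan on rinsing gently, dosing in 100 µL of warm calcium- and magnesium-free PBS, and checking attachment before lysis. Retest the leading extracts in human serum, because changing the fluid can flip the ranking.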